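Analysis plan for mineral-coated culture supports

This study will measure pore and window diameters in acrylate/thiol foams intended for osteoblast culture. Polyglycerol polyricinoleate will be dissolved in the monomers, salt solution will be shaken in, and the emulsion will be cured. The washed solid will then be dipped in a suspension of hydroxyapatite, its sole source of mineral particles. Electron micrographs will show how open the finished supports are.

The imaged pores are casts of droplets present during curing, so addition order concerns only ingredients present by then. When coated hydroxyapatite shares an emulsion with surfactant, preliminary evidence indicates that adding surfactant first prevents stability, although labs differ and such mixtures need their own comparison of orders. Here the particles arrive after the polymer has set, and surfactant alone stabilizes the droplets. We will therefore dissolve it in the monomers before adding water, as usual, and measure pores and windows on fractured supports.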